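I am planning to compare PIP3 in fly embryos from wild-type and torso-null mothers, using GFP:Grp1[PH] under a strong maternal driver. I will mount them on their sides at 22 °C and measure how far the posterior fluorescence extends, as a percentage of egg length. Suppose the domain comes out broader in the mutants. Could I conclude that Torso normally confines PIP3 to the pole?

Best answer: You would be mapping a lipid through a protein that binds it, in a background where the protein is abundant and the lipid may be rare. Under those conditions, whatever else retains the protein can dominate the picture, and its territory need not match the lipid's.

Apparent expansion is known behaviour for this sensor without Torso. It might reflect binding to other phosphoinositides, although membrane folds or Torso-independent PIP3 could contribute. Your measurement cannot separate these, and could lead you to describe Torso as restraining a lipid that it actually promotes in pole buds.

So a broader domain would not establish more widespread PIP3. Add a histone marker, stand the embryos on their posterior ends, and record stacks every 30 seconds. For each bud, divide mean membrane intensity by mean cytoplasmic intensity, using raw values and leaving out the nucleus. Plot embryo averages across the 300 seconds up to cycle 10 metaphase. Expect overlapping genotypes 150 seconds before metaphase and lower mutant ratios at metaphase itself, and specify that frame in advance for a Mann–Whitney test.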